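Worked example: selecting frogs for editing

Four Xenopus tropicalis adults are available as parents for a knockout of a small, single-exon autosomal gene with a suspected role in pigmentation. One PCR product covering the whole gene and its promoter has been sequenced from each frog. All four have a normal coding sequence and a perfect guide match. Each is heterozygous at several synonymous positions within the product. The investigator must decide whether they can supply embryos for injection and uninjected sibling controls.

All four frogs are suitable. Normal-looking sequence leaves doubt when it could have come from one chromosome alone, as happens if a deletion has removed a primer site from the other. Here, the heterozygous positions show that both chromosomes amplified in every animal. Because the product spans the entire gene, two intact copies are already established, and a separate dosage assay is unnecessary.

Set up the matings and divide each clutch into injected and uninjected groups. Raise them under matching conditions, verify editing at the target, and score pigmentation at the same developmental stage.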